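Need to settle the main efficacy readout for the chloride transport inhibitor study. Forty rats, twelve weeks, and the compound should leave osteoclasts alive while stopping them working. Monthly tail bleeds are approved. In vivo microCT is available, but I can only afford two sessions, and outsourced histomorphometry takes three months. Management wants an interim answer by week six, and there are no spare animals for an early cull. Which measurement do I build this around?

Build it around microCT, with change in proximal tibial trabecular bone volume fraction as the primary readout. Use your two sessions at baseline and week six, so management gets a direct measure of bone preserved or gained, with each rat as its own reference. In an ovariectomy model, six weeks is normally enough to see an effective antiresorptive. Randomise on the baseline scan, register the images, and scan a few days early to allow for analysis.

Use the bleeds for supporting evidence, taking fasted samples at the same time of day at weeks zero, four, eight and twelve. Falling CTX with steady or rising TRAcP 5b would fit osteoclasts that are alive but inactive, and P1NP will show whether formation is spared. I wouldn't let CTX decide the study, because rising osteoclast numbers can mask reduced activity per cell.

At week twelve, scan the excised bones, which is usually cheaper. If the budget means two sessions of any kind, use ash weight and vertebral compression for the final comparison instead.

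Give calcein ten and three days before the cull and bank the bones, so histomorphometry can confirm the mechanism later without delaying the decision.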